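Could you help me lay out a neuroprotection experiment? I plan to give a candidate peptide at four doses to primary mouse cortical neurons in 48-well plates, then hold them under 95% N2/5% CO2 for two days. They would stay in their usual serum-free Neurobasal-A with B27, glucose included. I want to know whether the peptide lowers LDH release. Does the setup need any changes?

Keep the neurons in Neurobasal-A with B27 throughout the exposure. Serum-free medium can leave too little hypoxic injury to measure in proliferating SK-N-SH neuroblastoma cells, although labs differ on that. Yours are primary mouse cortical neurons, which are severely injured by 48 hours of hypoxia in the very medium you propose.

1. Plate sister cultures at one density, and assign vehicle and all four doses to both a hypoxic and a normoxic plate.
2. Deoxygenate the medium for the hypoxic plate, and handle medium changes identically on both.
3. Reserve cell-free blanks and fully lysed wells for each condition.
4. At 48 hours, calculate percentage release as 100 × (sample − blank)/(lysed − blank).
5. Check the injury in your own hands by subtracting normoxic vehicle release from hypoxic vehicle release. Then see how far each dose narrows the corresponding gap.

Repeat this with independent neuron preparations, and go ahead without adding serum.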